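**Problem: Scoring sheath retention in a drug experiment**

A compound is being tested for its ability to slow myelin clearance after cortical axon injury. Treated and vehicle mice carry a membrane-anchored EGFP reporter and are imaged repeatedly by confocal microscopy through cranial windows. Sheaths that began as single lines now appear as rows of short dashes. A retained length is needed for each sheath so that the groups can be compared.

**Likely cause:** The dashes may still be connected. Sheaths can persist for weeks without axons, with parts of their membrane becoming so thin and faint that confocal fails to register them. Adding up dashes then scores every missed stretch as cleared myelin. Dividing by baseline cannot correct this, since the dimming came later, and a gap that recurs at every visit may simply be missed every time.

**Remedy:** The first two steps matter most.

1. Acquire all time points by two-photon excitation. Use 920 nm, or 950 nm if you need to avoid exciting cerulean. A 20×, 1.0 NA water objective and 1.5 µm z-steps are suitable.
2. Run a pilot on sheaths whose axons are gone. Adjust power, averaging, and threshold until the faint connections rise above background.
3. Select sheaths lying roughly parallel to the pia, and use surrounding landmarks to register their baseline traces to later stacks.
4. Draw traces on projections of about eight slices. Wherever a break appears, raise the contrast and examine single slices.
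5. Treat connected dashes as one sheath. Remove only lost ends and gaps with no signal over more than about 1.5 µm, a cutoff that is just a convention.
6. Calculate percent retained as 100 × current length / baseline length.
7. If spectral confocal reflectance is available, assess compaction separately. Merge the 448, 488, 552, and 638 nm reflections and divide reflective length by EGFP length. Reflectance can fade within a day while membrane remains.

**Verification:** Support for this explanation is qualitative and comes from different microscopes, and even two-photon may overlook some membrane. Record several injured and healthy sheaths in both modes during a single session. A confocal deficit limited to injured sheaths estimates your bias. If you have only confocal, report the lengths as probable minimums, which can still show that sheaths outlive their axons.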